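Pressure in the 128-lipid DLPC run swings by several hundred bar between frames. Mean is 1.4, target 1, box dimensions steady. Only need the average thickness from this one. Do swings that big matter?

No, swings of several hundred bar are normal for a 128-lipid bilayer. With a mean of 1.4 bar and steady box dimensions, you can go ahead and measure the thickness.

Instantaneous pressure comes from large, nearly cancelling contributions in a tiny, almost incompressible volume, so small atomic movements shift it enormously. The noise falls only with the square root of system size. Your 0.4 bar offset is probably within the uncertainty of the mean, and is far too small to affect thickness measurably anyway.

Discard the initial stretch where the area per lipid was still settling, then take the difference between the mean phosphorus heights of the two leaflets in each frame and average it. Center the bilayer first, because one that straddles the periodic boundary can give you the distance across the water instead. For an error bar, use the standard error from about five blocks, ideally each 20 ns or longer.

Expect roughly 3.1 nm for fluid DLPC near 30 °C. Label it as phosphorus-to-phosphorus thickness, and compare it with the X-ray head-to-head distance, since hydrocarbon thickness is about a nanometer smaller.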